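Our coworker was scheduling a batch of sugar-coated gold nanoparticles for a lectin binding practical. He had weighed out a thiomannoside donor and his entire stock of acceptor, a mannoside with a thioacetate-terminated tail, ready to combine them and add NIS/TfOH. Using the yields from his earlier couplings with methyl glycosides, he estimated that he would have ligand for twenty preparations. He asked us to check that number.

He may get almost no ligand, because the promoter probably attacks the tail's thioester too. He should let the donor consume the promoter first. That means treating donor alone in dry dichloromethane at −78 °C with AgOTf (3 equivalents) and p-TolSCl (exactly 1.0), waiting until TLC shows none left, and only then adding acceptor (0.9) and warming to −20 °C. This order can recover about 70%. Since supporting examples are few, he should count preparations assuming 50% until a small pilot supplies his own yield.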